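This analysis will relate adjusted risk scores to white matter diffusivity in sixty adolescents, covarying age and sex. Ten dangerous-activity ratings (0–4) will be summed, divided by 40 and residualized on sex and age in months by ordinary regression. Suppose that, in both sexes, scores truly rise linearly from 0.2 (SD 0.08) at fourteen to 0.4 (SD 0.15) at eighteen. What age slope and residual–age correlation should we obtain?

I'll begin with the mean trend. Scores rise by 0.2 over four years, or 48 months, which gives 0.05 per year or about 0.0042 per month. Both sexes follow the same straight line, so a model with age and sex describes the mean correctly, and the sex coefficient should be near zero.

I do wonder about the scatter, since the standard deviation nearly doubles and the variance rises about 3.5-fold. Could that pull the line away from the truth? Ordinary least squares does not need constant variance to be unbiased. It needs errors that average zero at each age, which holds here. Unequal variance costs a little precision and can make conventional standard errors somewhat inaccurate, but it does not systematically tilt the line. Older adolescents will simply have more widely spread adjusted scores, and robust standard errors would cover any inference on the age slope.

For the sampling error, I'll assume fairly evenly spread ages, with a standard deviation near 14 months. With a typical residual standard deviation of about 0.12 and sixty participants, the slope's standard error is roughly 0.12 divided by the product of 14 and √60, or 0.0011 per month. The residual correlation has no such uncertainty, because least squares with an intercept forces residuals to be uncorrelated with every included predictor.

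So I expect an age slope of about 0.0042 per month, with most samples falling roughly between 0.002 and 0.006, and a Pearson residual–age correlation of exactly zero apart from rounding. The residual plot will fan out with age around a flat mean. The zero is guaranteed by the fitting and is not a test of the model, but under the stated linear trend the adjustment works as intended.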